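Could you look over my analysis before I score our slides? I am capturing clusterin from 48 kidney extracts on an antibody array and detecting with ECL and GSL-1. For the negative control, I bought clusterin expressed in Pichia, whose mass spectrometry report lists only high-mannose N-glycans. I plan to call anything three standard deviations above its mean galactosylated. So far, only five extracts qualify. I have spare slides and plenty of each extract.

Your cutoff rests on a yeast glycoprotein. Despite showing only high-mannose glycans, such material can bind ECL, GSL-1 and EEL, sometimes giving more ECL or GSL-1 signal than a galactosylated form. Your threshold may therefore be hiding positives. Findings vary among labs and the cause is unproven, so first compare your control with buffer-only spots.

Then build the baseline from kidney clusterin itself. Digest aliquots with β1-4-galactosidase for ECL, and with α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Include mock digests and verify removal independently, for example by mass spectrometry. Confirm equal capture with an antibody probe, and use dilutions where signal still rises with input.

For each lectin, set the cutoff at the mean of replicate digested wells plus three standard deviations, investigating any digest that remains well above buffer. A positive must exceed that cutoff and lose signal on digestion.

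Finally, probe every extract with microvirin for high-mannose glycans. Where it binds, leave galactose unassigned until galactosidase sensitivity or mass spectrometry supports it.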